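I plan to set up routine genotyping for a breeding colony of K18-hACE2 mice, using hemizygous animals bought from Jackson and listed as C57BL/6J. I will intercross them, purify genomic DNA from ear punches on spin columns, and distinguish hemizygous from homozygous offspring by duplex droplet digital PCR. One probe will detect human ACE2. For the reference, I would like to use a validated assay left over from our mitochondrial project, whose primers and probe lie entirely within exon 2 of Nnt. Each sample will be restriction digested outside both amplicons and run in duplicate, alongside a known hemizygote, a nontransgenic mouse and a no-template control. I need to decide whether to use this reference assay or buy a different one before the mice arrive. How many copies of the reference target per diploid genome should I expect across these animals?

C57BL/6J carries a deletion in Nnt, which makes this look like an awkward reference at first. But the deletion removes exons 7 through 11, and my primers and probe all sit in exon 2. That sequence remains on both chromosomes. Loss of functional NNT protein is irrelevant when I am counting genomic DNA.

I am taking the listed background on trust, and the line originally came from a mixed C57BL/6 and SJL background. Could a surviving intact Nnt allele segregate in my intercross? It could, and the supplier's label does not settle the matter. That would be a real problem for an assay inside the deleted stretch, where littermates might have zero, one or two copies. My assay avoids it because intact and deleted alleles each carry one exon 2. I therefore do not need to know any animal's Nnt genotype to use it as a reference.

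Nothing else in the cross should change that count. Nnt is nuclear and autosomal, and it lies on a different chromosome from the transgene, so mitochondrial content, sex and transgene zygosity will not affect it. Although the transgene is a tandem array, I do not need its exact size either. Homozygotes should give twice the ACE2 to Nnt ratio of the known hemizygote, while the nontransgenic control should show Nnt alone.

I will go ahead with the existing exon 2 assay, expecting two copies per diploid genome throughout the colony.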